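Dear colleague,

A method proved on one version of something can be blind to the next. Certain fluorescent dyes label amyloid plaques in one inherited prion disease, yet leave the plaque cores of another dark, possibly because the protein folds differently. Anyone trusting the fluorescence would say that those cores contain no amyloid.

Genome software errs by a different route. In some methane-consuming microbes, one of two copies of a gene runs off the end of an assembled DNA segment. The program passes over the remnant and lists a single copy. Each time, something unrecognised is reported as nonexistent. Now consider your plan.

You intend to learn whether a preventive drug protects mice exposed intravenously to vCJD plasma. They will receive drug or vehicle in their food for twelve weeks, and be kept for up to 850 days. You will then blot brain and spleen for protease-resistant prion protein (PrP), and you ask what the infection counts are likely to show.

Expect them to run low. Your blot is as selective as the dye, and its dark cores are two atypical diseases, both favoured by plasma. One leaves deposits detectable only by spinal cord immunohistochemistry, sometimes in apparently healthy old mice. The other causes transmissible illness without detectable abnormal PrP. They could inflate a filter's apparent protection, and would do the same for your drug if it changed the presentation, which is unknown.

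Just as one returns to the raw DNA, return to the tissue. Immunostain brain, spleen, and cervical, thoracic and lumbar cord from every mouse. Because staining still misses the second form, record weakness and score lesions blind against aged uninfected controls. Call unexplained signs or lesions suspected disease, and compare your arms both with and without those cases.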